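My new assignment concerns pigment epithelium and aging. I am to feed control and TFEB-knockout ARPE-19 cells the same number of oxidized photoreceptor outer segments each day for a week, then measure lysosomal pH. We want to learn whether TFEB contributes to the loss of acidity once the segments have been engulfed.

An unchanged pH could just mean a lighter burden. TFEB/TFE3-null fibroblasts can look resistant to oxidized lipid while gaining no measurable cholesterol, and my own reading is that little enters them. Uptake results aren't consistent across labs, so our epithelial cells need their own check.

I'll quantify internal outer-segment material per milligram of protein on day seven, excluding surface-bound segments and subtracting vehicle background. If the knockout carries less, I'll try feeding it more. I will judge TFEB's role after engulfment only where the two lines' loads overlap.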